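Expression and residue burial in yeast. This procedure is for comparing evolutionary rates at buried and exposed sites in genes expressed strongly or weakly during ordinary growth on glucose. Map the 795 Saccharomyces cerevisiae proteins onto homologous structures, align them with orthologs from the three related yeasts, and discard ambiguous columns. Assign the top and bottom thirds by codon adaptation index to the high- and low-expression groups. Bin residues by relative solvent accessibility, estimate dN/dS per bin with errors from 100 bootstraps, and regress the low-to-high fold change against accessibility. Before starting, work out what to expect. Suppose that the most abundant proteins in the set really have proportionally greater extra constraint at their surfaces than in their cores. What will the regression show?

I first wonder whether codon adaptation index will really separate abundant from scarce proteins. It was developed on organisms such as E. coli and budding yeast, and it relies on strong selection for efficient codons in genes highly expressed during rapid growth. Yeast growing on glucose fits that about as well as anything does. Some genes will be misplaced, but dropping the middle third makes swaps between the extremes uncommon. Those would soften the contrast, whereas reversing it would take extensive misgrouping related to surface constraint. The most abundant proteins, such as glycolytic enzymes and ribosomal proteins, are the ones the index identifies best.

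Then I consider dN/dS, which treats synonymous changes as a neutral clock. Highly expressed yeast genes don't fully meet that assumption, since codon selection lowers their dS. This shrinks the low-to-high fold change, perhaps by roughly a third to a half. But it acts broadly across accessibility bins, and a common multiplier cannot change the slope's sign. To hide the supposed effect, the dS ratio would need to fall with exposure as fast as the amino acid contrast rises. I expect little variation with burial, and somewhat stronger codon selection in cores would tilt it the other way.

So I expect a positive slope, with the low-to-high fold change generally above one and larger at exposed sites than at buried ones. Proportionally greater surface constraint in abundant proteins lowers the denominator most where accessibility is high. The slope will probably understate the effect in the very most abundant proteins, since they are pooled with the rest of the top third, but its direction should be right.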